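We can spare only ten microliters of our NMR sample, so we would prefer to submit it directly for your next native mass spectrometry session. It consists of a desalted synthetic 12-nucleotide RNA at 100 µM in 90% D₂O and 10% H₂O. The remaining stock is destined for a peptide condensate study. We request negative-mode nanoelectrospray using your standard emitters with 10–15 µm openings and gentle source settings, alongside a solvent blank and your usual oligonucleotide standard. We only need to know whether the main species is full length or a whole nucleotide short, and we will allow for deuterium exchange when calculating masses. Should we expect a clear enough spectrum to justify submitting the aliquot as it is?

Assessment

A 12-nucleotide RNA weighs roughly 3.8 kDa, and losing one residue removes about 305 to 345 Da. At three or four negative charges, the candidates would sit at least 76 m/z units apart, so the spectrum could be fairly untidy and still answer the question.

The D₂O will broaden the peaks as well as shift them, because deuterons can exchange back with moisture in the source. Counting hydroxyls, phosphates and base protons gives about fifty exchangeable sites. Even complete uncertainty over their occupancy amounts to only about 50 Da, a sixth of a nucleotide, so this cannot confuse the assignment.

The solvent also has to spray. High surface tension raises the onset voltage, and negative mode is prone to electrical discharge. However, heavy water has almost the same surface tension as ordinary water and is only about a quarter more viscous. Openings of 10–15 µm can spray aqueous samples at modest voltages, and the RNA with its roughly millimolar counterions provides conductivity. I would expect slightly different flow, within ordinary tuning.

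Those counterions can also stay attached, especially with gentle settings and no ammonium acetate. Each sodium replacing a proton adds 22 Da. Could a short RNA then pass for full length? It would need around fourteen sodiums, more than its number of phosphates, which is implausible for the dominant peak of a desalted sample. A short, recognizable adduct ladder is much more likely.

Finally, 100 µM is more concentrated than necessary and may produce some dimers as droplets shrink. Their isotope spacing and odd charge states would distinguish them, and neither resembles loss of one residue. An 11-mer and a 12-mer should also ionize similarly enough to show which dominates, while ten microliters supplies a full nanomole.

I am fairly confident that the spectrum will clearly distinguish full-length RNA from a species one nucleotide short. Go ahead and submit the aliquot as it is.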